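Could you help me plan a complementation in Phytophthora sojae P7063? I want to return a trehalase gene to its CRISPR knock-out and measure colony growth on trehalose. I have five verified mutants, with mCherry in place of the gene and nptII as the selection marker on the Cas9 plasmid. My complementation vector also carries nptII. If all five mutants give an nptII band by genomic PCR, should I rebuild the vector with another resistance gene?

Hold off on rebuilding. P. sojae knock-outs often lose G418 resistance during drug-free subculture while staying PCR-positive, so the band cannot tell you whether selection will work. Growth and transcript are what matter. A recipient with neither resistance nor detectable nptII transcript gives genuine transformants with fresh nptII, whereas one with weak growth and detectable transcript gives numerous false positives.

Your mutants are candidates because nptII served only for selection. Had it replaced the trehalase gene, you would plan on another marker.

1. Subculture all five without G418. Carry several along, because some lines keep partial resistance.
2. Plate each on 50 μg/ml G418 beside wild type and a resistant line. Reject any mutant that grows, however feebly.
3. Run RT-PCR for nptII on the rest, with actin and the resistant line as controls. Pick a fully sensitive mutant with no detectable transcript, even if it has the genomic band.
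4. Put synonymous changes into the trehalase gene at the original guide sites, in case Cas9 and the guide persist. Introduce the construct with fresh nptII by PEG-mediated protoplast transformation, and select at 50 μg/ml.
5. Treat part of the same protoplast batch without plasmid and plate it on G418 too. Reuse works in an Avr1b-1 knock-out of P7063, but its reliability in other mutants isn't established. Colonies that appear only with plasmid support it in yours.
6. Purify and genotype the colonies, since resistance does not guarantee the intended edit. Confirm trehalase expression before you measure growth.

If no line gives a clean background, first try a second marker that works in your strain, leaving aside hygromycin B, on which P. sojae can grow. Otherwise, keep your vector and transform the mutant that passes steps 2 and 3.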